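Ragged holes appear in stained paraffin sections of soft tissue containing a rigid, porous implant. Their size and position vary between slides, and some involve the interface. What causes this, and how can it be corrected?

The likeliest cause is tearing during sectioning. The rigid implant catches the blade, and fragments pull out, taking softer tissue with them. Chill the faced block on wet ice for 10 to 20 minutes and cut slowly at 4 to 5 µm with a fresh, firmly clamped blade. Face in small steps and discard the first several sections, because rough trimming itself leaves holes.

Next is incomplete wax infiltration, which leaves the pores unsupported. Suspect it if the block has soft or chalky patches, or sections spread apart on the bath. Reinfiltrate with two or three hour-long wax changes under vacuum, and process future specimens at about 3 mm thick on a longer schedule.

Pieces can also detach during staining. Use charged slides, dry overnight at 37°C, bake for 30 to 60 minutes at 60°C if the implant tolerates it, and rinse gently.

The quickest check is to examine the same section before dewaxing and after staining. Existing holes implicate cutting or infiltration, while new ones indicate detachment. Compare serial sections too, since true pores and lesions persist in the same place and shouldn't move about.

If tearing continues, try tape transfer. Metal or dense ceramic needs resin embedding and ground sections, or removal after fixation if only the surrounding tissue matters. Exclude torn stretches of the interface from measurements.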